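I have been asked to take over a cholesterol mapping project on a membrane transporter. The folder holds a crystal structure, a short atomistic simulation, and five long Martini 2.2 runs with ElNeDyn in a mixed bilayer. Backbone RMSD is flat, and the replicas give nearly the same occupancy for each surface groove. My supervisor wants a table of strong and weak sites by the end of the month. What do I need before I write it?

The elastic network ties together backbone beads, yet the walls of these grooves are made of side chains. An aromatic ring that belongs against the core could have swung into the bilayer without disturbing the RMSD. All five runs use one model, so they could all share that mistake. I need to compare the side chains with the crystal structure before I trust the occupancies.

I will list the bulky residues in and beside each groove, including grooves that hold lipid in homologues. After mapping the crystal structure to beads, I will define x for each residue as the distance from its outermost bead to a core backbone bead. Then I will plot x through every run, looking for residues that leave the reference value and stay in the lipid.

A flip counts as artificial if experimental structures and atomistic simulation consistently keep the residue inward. Residues that stay put, or also wander atomistically, get left alone.

For each artificial flip, I will split the frames by orientation. With f as the native fraction, occupancy is p = f·p_native + (1 − f)·p_flipped. A ring could block cholesterol or give it a new contact, so I cannot assume the direction. If the two occupancies differ, or native frames are too few to judge, I rerun.

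The rerun needs an internal restraint, V = ½k(x − x₀)², which lets the protein tilt and diffuse. I take x₀ from the mapped structure and start at k ≈ RT/σ², with σ the atomistic standard deviation. For 0.05 nm at 310 K, that is about 1000 kJ/mol/nm². Any tuning must target orientation alone. I restart from the inward pose and keep the restraint on through equilibration and all of production.

Finally, I will confirm that x matches the reference and distant sites barely move, then tabulate both sets of occupancies. An intact groove that stays empty may really be weak.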